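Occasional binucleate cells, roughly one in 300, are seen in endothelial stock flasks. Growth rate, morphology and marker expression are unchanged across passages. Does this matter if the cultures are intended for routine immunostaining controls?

No, this doesn't matter for routine immunostaining controls. One binucleate cell in 300 is about 0.3%, which is unremarkable for cultured endothelium. Such cells usually come from an occasional failed cytokinesis, and your stable growth, morphology and marker expression all indicate healthy stocks.

Carry on using them within your usual passage range. Binucleate cells tend to be larger, so if you quantify staining, use the median intensity across many cells. There would only be reason to thaw an earlier vial if they became steadily more common alongside slower growth or enlarged, flattened cells.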